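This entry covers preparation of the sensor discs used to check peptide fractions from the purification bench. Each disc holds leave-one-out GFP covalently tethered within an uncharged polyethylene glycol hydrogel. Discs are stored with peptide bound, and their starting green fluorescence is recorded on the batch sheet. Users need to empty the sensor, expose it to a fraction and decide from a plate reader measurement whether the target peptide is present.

Removing the peptide from leave-one-out GFP exposes a pocket edged with negative residues. In a positively charged support, such as Ultrabithorax fibers, these appear to bind the scaffold and prevent rebinding, which calls for 1.0–1.25 M NaCl during stripping and refolding. Our hydrogel carries no charge, so that attraction is absent and ordinary buffers are appropriate.

1. Set aside untreated discs and discs without sensor. The former show the full signal, and the latter show how much comes from the gel and plate.
2. Soak the working discs in 100 mM glycine-HCl, pH 2.0, for 10 minutes as a starting point. Acid loosens the protein and releases the peptide, so no extra salt is needed.
3. Replace the acid once before neutralizing. This carries away released peptide that could otherwise bind again. Allow longer for thick discs, because the peptide must diffuse out.
4. Wash three times in 100 mM sodium phosphate, pH 8.0, and check the pH of the last wash. The sensor needs to refold, and leftover acid suppresses GFP fluorescence.
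5. Read every disc now. Acid dims even an occupied sensor, so only a reading after neutralization shows how well stripping worked.
6. Incubate separate discs overnight at 25°C with the fraction, with 120 µM known peptide or with buffer alone. Match the buffers so that pH differences cannot imitate a response.
7. Subtract the gel background and divide each reading by that disc's similarly corrected starting value. This allows for uneven sensor loading.
8. Call a fraction positive when it exceeds the spread of replicate buffer controls, provided the known peptide also responds. Use a dilution series to learn how little peptide you can detect.

If the buffer controls are bright, extend the acid rinses and consider sensor oligomers. If the known peptide gives no signal, check its stock, the final pH and refolding. Verify recovery before using any disc a second time.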